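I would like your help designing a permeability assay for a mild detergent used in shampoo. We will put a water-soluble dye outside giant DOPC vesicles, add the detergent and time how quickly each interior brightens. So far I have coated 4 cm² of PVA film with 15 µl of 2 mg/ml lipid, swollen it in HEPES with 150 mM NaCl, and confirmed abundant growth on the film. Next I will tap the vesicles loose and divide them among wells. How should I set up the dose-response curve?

Fix the vesicle supply before choosing doses. In this much salt, your film will carry packed, attached hemispheres, and tapping will deliver aggregates to the wells. Neighbors can shield a membrane from detergent and dye, so filling times could reflect position within an aggregate as well as dose.

1. Remake the film with far less lipid. At 1.3 µg/cm², your area needs 2.6 µl of that stock, evenly distributed.
2. Allow at least two hours of vacuum drying, followed by about an hour in 1 ml of buffer.
3. Harvest by softly aspirating and expelling 200 µl just above the PVA. Do not tap, and do not sonicate, because sonication damages the membranes you want to test.
4. Dispense with a cut tip into wells given five minutes with 3 mg/ml beta-casein.
5. Check for solitary, intact vesicles. The proportion to expect is unknown, so count them and thin the lipid further if aggregates are common.

Then run a dilution series with a detergent-free control, timing only isolated vesicles and recording their diameters, since size also affects filling.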